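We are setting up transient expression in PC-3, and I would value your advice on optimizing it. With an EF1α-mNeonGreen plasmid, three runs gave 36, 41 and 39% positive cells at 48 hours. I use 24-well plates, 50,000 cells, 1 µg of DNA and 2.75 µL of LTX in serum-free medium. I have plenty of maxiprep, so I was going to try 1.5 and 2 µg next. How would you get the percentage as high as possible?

I would run the series in the opposite direction. For PC-3, 1 µg is probably already well beyond the optimum. The line is good at taking up plasmid, but it responds with innate defenses that are thought to curb expression. Dropping to about 0.1 µg could lift you to something like two thirds positive.

**Set up the plates.** Keep your seeding density and test 1, 0.5, 0.25, 0.1 and 0.05 µg, plus lipid without DNA. Allow three wells per condition for each of two harvests.

**Change only the plasmid.** This is the part that matters most. Use 2.75 µL of LTX everywhere, even though that means 27.5 µL per µg at the 0.1 µg dose. Resist padding the mixes with empty vector or salmon sperm DNA. Whether carrier abolishes the improvement is unknown, but it puts back the material you are trying to remove.

**Read at 24 and 48 hours.** Collect percent positive, median fluorescence of the positives and viable cell number, as the best dose for one may not be best for the others. Plot percentage against dose and take the low end of the plateau. Going below 0.1 µg is unlikely to add much. If you later sort, judge by viable count times positive fraction.

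**Check the response if you can.** Save the supernatants for an interferon lambda ELISA, or measure IFNL1 transcripts in parallel wells, using the no-DNA wells as baseline. Most downstream antiviral genes remain induced with little plasmid and will not separate the conditions.

**Then refine.** At the chosen dose, compare serum-containing with serum-free culture medium during transfection. Serum may add several percentage points. If you need around nine cells in ten, electroporation is the better prospect.

Treat 0.1 µg as a starting estimate until your own plate confirms it, because it may not transfer between constructs. Even a clear improvement will not prove an immune cause, since you will also have changed the composition of the complexes.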